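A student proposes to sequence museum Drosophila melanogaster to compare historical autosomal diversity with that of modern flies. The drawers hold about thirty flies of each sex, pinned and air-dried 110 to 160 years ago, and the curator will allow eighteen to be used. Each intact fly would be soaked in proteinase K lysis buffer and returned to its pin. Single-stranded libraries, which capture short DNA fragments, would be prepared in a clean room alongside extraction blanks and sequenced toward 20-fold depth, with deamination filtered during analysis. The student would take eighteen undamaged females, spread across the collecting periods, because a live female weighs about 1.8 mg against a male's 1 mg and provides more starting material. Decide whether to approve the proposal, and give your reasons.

Most of this proposal suits old material. Single-stranded libraries recover short fragments, clean handling and blanks address contamination, and filtering deals with deamination that would inflate diversity. Soaking preserves the specimens' external form. The choice that needs examining is the use of females alone, because it commits the whole allowance.

Stored sperm could add a mate's alleles, but hundreds of haploid sperm against hundreds of thousands of the female's own genome copies should barely register at 20-fold depth. Females supply two X chromosomes, but that brings no benefit to an autosomal study. The case for them therefore rests entirely on weight.

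Weight predicts DNA yield in fresh flies, where extraction begins before decay. In a pinned fly, yield also depends on how much DNA survived the period before drying halted nucleases and microbes. A larger body dries more slowly, and much of a female's extra mass is a moist abdomen filled with eggs, beside the gut and its bacteria. She could thus begin with more DNA yet end with shorter fragments and a larger microbial share, though results on whether larger specimens fare worse differ between labs. An undamaged exterior would not reveal this, and even single-stranded libraries cannot make use of fragments too short to map.

The starting advantage is less than twofold, while differences in preservation can easily exceed that. I cannot say that males will be better, since both sexes are small and may have dried quickly enough. I am fairly sure, though, that live weight is too weak a basis for spending eighteen irreplaceable specimens, particularly when comparing the sexes need not cost any extra flies.

I would approve the methods but make the sampling staged. The student should first process three males and three females, paired by collecting series, and sequence them shallowly to estimate the unique, mappable autosomal coverage each library can deliver. Those six count toward the final dataset. So few pairs will reveal only a large difference, but that is the kind that matters. The remaining twelve should come from the clearly better sex, or from both if neither wins, spread across the collecting periods as proposed.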